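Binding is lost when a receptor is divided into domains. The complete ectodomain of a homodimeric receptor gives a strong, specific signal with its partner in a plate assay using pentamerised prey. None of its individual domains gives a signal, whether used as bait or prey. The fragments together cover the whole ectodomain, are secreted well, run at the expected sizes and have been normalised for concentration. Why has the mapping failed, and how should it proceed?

The plate assay may have missed the right domain. A domain cut from a homodimer can fail in both orientations yet bind with roughly intact affinity by surface plasmon resonance (SPR). Splitting can disrupt the dimer, which pentamerisation need not recreate. Dense capture on a chip might let fragments pair again, and SPR needs no washes, but neither explanation is certain and SPR may not always help. Alternatively, the site spans several domains. Less likely, the domains are misfolded despite being secreted, or are obstructed by their tags.

Test every domain by SPR before building anything new. On a streptavidin chip, capture about 150 response units of biotinylated tag-only reference and molar equivalents of each domain and the complete ectodomain. Inject monomeric, freshly gel-filtered partner at roughly 0.1 to 10 times the intact KD. Saturable, specific binding with near-intact affinity locates the main site, though dimerisation may still matter. Retest negatives at higher density with a matched reference.

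If all remain negative, check folding and restart from the construct that works.

1. Make nested truncations from each end, along with overlapping pairs and triples. Use an AlphaFold model to preserve linkers, disulphides and closely packed domains.
2. Test these in both orientations, with the complete ectodomain and a tag-only control on each plate, and check negatives by SPR. The two series define the required region, which should then be expressed alone to show that it is sufficient.
3. Measure the oligomeric state of the ectodomain and the fragments on either side of the point where binding disappears. Use SEC-MALS on proteins without the pentamerising tag. A fragment that binds as a monomer in solution argues against a need for the dimer, whereas losing binding and dimerisation together supports it.
4. If dimerisation is implicated, fuse the inactive fragments to Fc or a leucine zipper, trying two linker lengths. Rescue suggests that the missing domain held the subunits together. Failure is inconclusive, since the geometry may be wrong.
5. If every truncation fails, replace one domain at a time in the complete ectodomain with its equivalent from a non-binding paralogue. This preserves spacing and usually folding, and also avoids crowding by the tags.

Confirm the site with surface point mutations in the complete ectodomain, checking that the mutants still dimerise and bind a conformation-sensitive antibody, if one is available. A minimal region of two or three domains is a perfectly good mapping result.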